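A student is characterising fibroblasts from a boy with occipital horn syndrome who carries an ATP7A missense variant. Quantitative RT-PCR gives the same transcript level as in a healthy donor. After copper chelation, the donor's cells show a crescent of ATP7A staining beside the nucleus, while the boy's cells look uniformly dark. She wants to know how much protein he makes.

A pixel reports local concentration plus background. If N molecules occupy area A, the specific brightness scales as N/A. Spreading Golgi-resident ATP7A over twenty times the area therefore dims it twentyfold, just as destroying 95% would. Either can leave only background.

Her image cannot separate N from A, and normal transcript provisionally favours dispersal. Lysis removes the dependence on A, so she should run a Western blot with equal amounts of patient, healthy and ATP7A-deleted lysate. A normal band means failed Golgi localisation. Only a reduced band gives grounds to investigate degradation.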